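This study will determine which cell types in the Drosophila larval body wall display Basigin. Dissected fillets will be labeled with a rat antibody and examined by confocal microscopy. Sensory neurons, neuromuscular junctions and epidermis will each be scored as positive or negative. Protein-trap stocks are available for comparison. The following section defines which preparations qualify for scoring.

Epidermal scores will come only from fillets exposed to primary antibody before fixation. Conventionally fixed tissue can lose epidermal staining while retaining strong neuronal and junctional staining, so neither structure will count as a positive control for epidermis.

Eligible fillets will receive primary antibody in detergent-free saline for 15 minutes, three PBS rinses of 3 minutes, and 18 minutes in 4% paraformaldehyde with gentle shaking, all at room temperature. Dilution will begin at 1:100 and be adjusted on epidermal signal. Subsequent blocking, counterstaining and secondary incubations will use Tween-20, provisionally 0.3%, in place of Triton X-100, as this antibody reportedly requires. Using Tween will not make a fixed-first sample eligible.

A positive score will require cell-border labeling that overlaps Coracle and exceeds no-primary background. Because evidence for the procedure is qualitative, fixed-first fillets will also be imaged under identical settings. Protein traps will provide a check against antibody-induced clustering, and epidermal knockdown will test specificity. No conclusions will be drawn about intracellular Basigin, which live labeling cannot reach.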